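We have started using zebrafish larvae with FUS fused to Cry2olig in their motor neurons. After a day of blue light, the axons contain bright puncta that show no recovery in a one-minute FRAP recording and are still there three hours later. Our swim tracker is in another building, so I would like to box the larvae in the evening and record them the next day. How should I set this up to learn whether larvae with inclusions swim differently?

Measure how long the puncta survive in darkness before you book the tracker. One minute of FRAP cannot tell you, since a structure with a six-hour half-life loses only about 0.2% of its material in that time. In worm neurons, TDP-43::Cry2olig inclusions can be immobile six hours after lights-off and still dissolve at about twelve, with the signal eventually becoming mainly nuclear.

That timing is a qualitative estimate for low expression, and findings across labs are mixed. FUS in fish could last longer, so find out directly.

1. Image larvae at lights-off and about 1, 6, 12, 16 and 24 hours later. Take a fresh group each time, because blue imaging light can reactivate Cry2olig.
2. Put Cry2olig-only larvae through the same schedule. Long illumination can leave even their clusters temporarily immobile, so kinetics from briefly pulsed cells are a poor guide.
3. Count puncta along a fixed axon length, such as the first 20 micrometers. Calculate the remaining fraction, R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N is the mean count in illuminated larvae and D is the mean in unilluminated larvae of the same age. Where puncta vanish, confirm that the neurons are intact and the signal is mainly nuclear.
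4. Record swimming while R is close to one, and image siblings at that moment. Until you have the curve, end illumination on the morning of tracking, start immediately and finish within six hours.
5. Compare swimming with the same line kept dark, since the fusion itself may harm neurons. Include illuminated Cry2olig-only larvae to reveal effects of light and clustering.

Treat any next-day recording as a recovery experiment unless imaging shows that the puncta remain. Poor swimming could reflect earlier injury even after they have gone. Calling them insoluble would also require biochemical fractionation.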